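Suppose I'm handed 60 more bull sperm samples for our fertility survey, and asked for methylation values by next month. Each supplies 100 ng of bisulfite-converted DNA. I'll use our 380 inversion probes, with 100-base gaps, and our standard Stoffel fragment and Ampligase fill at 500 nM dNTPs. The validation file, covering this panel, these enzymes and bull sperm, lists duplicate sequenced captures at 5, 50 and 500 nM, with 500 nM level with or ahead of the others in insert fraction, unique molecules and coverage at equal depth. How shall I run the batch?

The 500 nM makes me pause for a moment. When these two enzymes close probes on converted DNA, that much dNTP can leave a smaller share of reads with inserts than 5–50 nM would. It varies by lab, which is why a new setup calls for sequencing a few levels side by side.

But the validation file is that very comparison, on my panel, enzymes and sample type. It rests on reads and coverage, so empty circles padding a concentration reading can't have misled it. The higher level does at least as well here, and I have no reason to change it or to test it again.

I'll follow our standard sheet.

1. I'll put each 100 ng sample into 16 µL of 0.85× Ampligase buffer with every probe at 25 pM.
2. The cycler will run 98 °C for 3 minutes and 85 °C for 30, followed by one hour at 54 °C and another at 50 °C.
3. I'll top up to 25 µL with preheated mix, for 500 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.
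4. The fill takes 16 hours at 50 °C, so I'll start it at five in the afternoon and collect the plate at nine.
5. In the morning I'll do the 1.8× AMPure cleanup, clear the linear DNA with exonucleases I and III, and run the indexing PCR.
6. After sequencing, I'll discard reads with fewer than five bases between the arms, align the rest and collapse duplicates. I'll report the methylated fraction at each CpG, marking thinly covered targets as missing in the usual way.

All 60 samples fit on one plate with our routine controls. I'll book the cycler and run them at 500 nM.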